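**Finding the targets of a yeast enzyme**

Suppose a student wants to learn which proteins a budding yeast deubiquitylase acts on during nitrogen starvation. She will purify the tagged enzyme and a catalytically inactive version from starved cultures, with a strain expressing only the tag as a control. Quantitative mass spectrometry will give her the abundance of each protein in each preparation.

She should compare each bait with the tag control and retain proteins enriched by either. Twofold enrichment at a 5% false discovery rate is a conventional first threshold.

Selecting only proteins that favour the mutant assumes that inactivation preserves binding, and it sometimes does not. Human UCHL3, overexpressed in U2OS cells, captures its in vitro substrate Ku80, but the C95A substitution abolishes detectable recovery. This is evidence from one mutation in one cell line, so in yeast it is a possibility to check. Blotting for a chosen partner at equal bait recovery shows whether that partner is lost, though it cannot show why.

Even for UCHL3, the reason remains open. C95A retains mono- and di-ubiquitin, which might obstruct Ku80. However, the mutation also lies in a Ku80-binding region and could disturb the contact surface or local fold. The choice of analysis is the same under either explanation.

The student should therefore keep her wild-type binders, including any missing from the mutant sample, and test them separately for ubiquitin removal by purified enzyme.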